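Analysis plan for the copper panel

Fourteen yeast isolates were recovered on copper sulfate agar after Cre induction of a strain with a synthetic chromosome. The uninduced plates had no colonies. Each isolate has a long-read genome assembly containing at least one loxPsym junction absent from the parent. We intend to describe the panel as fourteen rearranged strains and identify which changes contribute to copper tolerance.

The panel will be described as proposed. Rearrangement gets overcounted when it is inferred merely from growth after induction, since cells untouched by Cre can also survive selection. Here, every isolate's assembly already demonstrates a new junction, so neither reselection with a Cre reporter nor an estimate of the rearranged fraction is needed.

We will proceed to tabulate junctions shared by independent isolates, backcross to wild type, and identify synthetic regions segregating with tolerance. Leading changes will be recreated in the parent and tested on copper, with expression checked beside their junctions.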